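A nucleus with few fluorescent spots seems to have few DNA breaks. Yet when an enzyme labels broken ends using a mixture rich in natural nucleotides, some breaks stay dark, probably because the natural nucleotides are added much faster than the bulky fluorescent ones. In general, supplying a component doesn't ensure that it gets used when rivals need the same machinery.

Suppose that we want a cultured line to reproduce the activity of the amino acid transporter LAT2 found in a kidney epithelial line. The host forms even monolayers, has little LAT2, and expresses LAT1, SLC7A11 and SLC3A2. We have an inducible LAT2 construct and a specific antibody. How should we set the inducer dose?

Here too, an added component must share machinery with established users, and it may lose out. LAT2 stands where the fluorescent nucleotide stood, the host's transporters are the natural nucleotides, and all need SLC3A2 to reach the surface. A whole-cell blot would include stranded LAT2, so equal bands could conceal lower activity. We can cut back competing nucleotides, but removing the host's transporters would disturb its nutrition, so we must calibrate around them.

For the related SLC7A11, added protein tends to yield less cystine uptake than the same amount of endogenous protein, probably through competition for SLC3A2. Such lines should be matched by uptake, and usually need a stronger band. For LAT2 this is only a suspicion. To test it, induce several levels, including some well above the kidney line's band. Measure initial uptake of a labelled substrate in both lines, subtracting uptake in corresponding LAT2 knockouts. Lower uptake per unit of total protein at equal normalised band intensity would reveal a shortfall. In either case, use the dose that matches uptake.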